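When you make a protein thioester from an Mxe GyrA intein fusion for expressed protein ligation, the fusion can cleave inside E. coli before harvest, wasting protein and isotope. In a long, flexible linker, junctions ending in the supposedly safe Lys, Arg or Gln often lose about half at 25–37 °C, though some lose little. Gly, despite its poor reputation with this intein, releases well with thiol, giving tens of milligrams of fragment per liter. On thinner evidence, it loses under a tenth at 25 °C. Choosing from cleavage tables alone can therefore mislead you both ways.

This holds in one large, dimeric, multidomain protein. Results differ between labs, so check your own construct, including in the open cases: structured junctions, other inteins, and Gly at 37 °C.

It isn't established that Gly itself prevents early cleavage. The surrounding sequence could be responsible, since junctions ending in the same residue can differ about fourfold, so Gly is no assured rescue for a leaky site. Its clearer benefit is in ligation: on limited evidence, replacing Gln with Gly raises efficiency about fourfold, possibly because Gly is smaller, though reactant concentration could contribute. Even then, expect only 30–40% with such large, folded fragments.

Before committing isotope, run an unlabeled pilot:

1. Screen several sites, since moving the junction can cut losses from about half to a tenth. Include Gly where the linker tolerates it, comparing any substitution with the native residue.
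2. Express the fusions (6 hours at 25 °C works) and estimate on a gel how much is intact. Check the cysteine partner too: as an Ssp DnaB fusion, it loses from none to all, depending on the site. If the Mxe GyrA fusion leaks, move the site or try 18 °C, which appears to reduce both cleavage and expression, so compare intact fusion per liter.
3. Bind to chitin without thiols, then cleave. Using 200 mM MESNA in 500 mM HEPES, pH 7.4, for over 12 hours at room temperature works. Check the beads for uncleaved fusion; if much remains, try another residue.
4. Ligate candidates in the same buffer at matched concentrations; 0.6–1.5 mM thioester with 0.2–0.3 mM partner works.

If ligation stays poor, use in vitro trans-splicing with split Npu DnaE intein, provided both fusions are soluble. It gives 70–80% at about 0.1 mM each, at the cost of seven changed linker residues.

Keep Gly among your candidates, assay each product's function, and choose the junction that gives the most functional ligated protein per liter.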